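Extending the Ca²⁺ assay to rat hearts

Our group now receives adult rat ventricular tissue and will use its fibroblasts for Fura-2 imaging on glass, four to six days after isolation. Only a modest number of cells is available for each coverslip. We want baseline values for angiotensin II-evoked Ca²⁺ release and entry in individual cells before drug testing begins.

Each trace comes from a cell that has spent days adapting to its surroundings. Adult mouse cardiac fibroblasts spread thinly for easy outlining turn myofibroblast-like, with reduced release and little or no entry. Keeping them above about 300 cells/mm² helps preserve both. That figure has limited support and needs checking in rats.

1. Pre-plate non-myocytes in 10% serum, changing the medium after two hours to clear debris.
2. Harvest at 24 hours and resuspend at 1,000 cells/µL, so that one drop suffices.
3. Deposit 10 µL on dry glass, no more than about 6 mm wide. The small footprint creates the density.
4. Incubate humidified for 1–2 hours so that cells attach in place, then gently add 1–2 mL of medium.
5. Substitute 0.01% bovine serum albumin for serum at least 24 hours before imaging. Record centrally, because the rim is sparse.
6. Run several densities initially, comparing nuclear counts, α-smooth muscle actin staining, release, and entry. Then fix density and culture age so that growth differences cannot pass for drug effects.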